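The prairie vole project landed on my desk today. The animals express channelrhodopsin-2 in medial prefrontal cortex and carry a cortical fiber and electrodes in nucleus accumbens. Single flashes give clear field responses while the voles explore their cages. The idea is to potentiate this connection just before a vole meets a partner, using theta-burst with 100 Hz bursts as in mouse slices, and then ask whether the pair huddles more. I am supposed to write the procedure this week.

What catches my eye is the 100 Hz slice recipe, which nobody has tried in our awake voles. Our opsin may not drive spikes that fast. Even if it does, potentiation is not assured, because slice protocols transfer well to some awake preparations and barely act in others.

Theta-burst can roughly double mouse thalamus-to-cingulate responses. In the mouse orbitofrontal projection to dorsomedial striatum, however, theta-burst and 5 Hz tend to leave responses at control levels, while several minutes of 60 Hz depress them markedly. The evidence is sparse and the differences between labs are unexplained, so my procedure must begin with our own test.

First I'll check which frequencies the cortical cells can follow and choose a power that gives consistent responses. Within that frequency limit, I'll assign voles to theta-burst, a low-frequency train, or a sustained faster train. Another group will get only test pulses on the same clock, to reveal drift.

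Every vole will receive 15 ms test flashes at 0.2 Hz through a 30-minute baseline and a 30-minute follow-up. I'll score peak-to-peak amplitude over the 100 ms after each flash. An electrode qualifies if, at baseline, that significantly exceeds its amplitude over the 100 ms beforehand.

Next I'll compute 100 × amplitude / mean baseline amplitude minute by minute and average the electrodes within each vole. My estimate is the change in stimulated voles minus the change in controls, with a confidence interval based on animals. I'll film movement throughout.

A flat result is interpretable only if something else can shift the response. If the long train alone works, I can't credit its frequency, since it also delivers far more pulses. Nor can field responses distinguish synaptic change from cortical excitability.

The pairing sessions will wait until I have a protocol that raises responses above the controls.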